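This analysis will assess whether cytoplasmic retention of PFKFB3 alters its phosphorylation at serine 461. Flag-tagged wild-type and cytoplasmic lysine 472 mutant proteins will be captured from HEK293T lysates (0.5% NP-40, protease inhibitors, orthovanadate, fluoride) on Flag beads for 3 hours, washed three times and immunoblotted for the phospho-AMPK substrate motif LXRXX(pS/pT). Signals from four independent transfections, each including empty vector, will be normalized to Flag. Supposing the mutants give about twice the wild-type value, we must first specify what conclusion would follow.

The measurement is motif signal per unit of captured PFKFB3. Flag normalization accounts for expression and recovery, while empty vector reveals unrelated bead-bound bands. What remains is whether anything other than serine 461 phosphorylation could differ between the constructs.

The antibody could recognize other sites or unphosphorylated protein. However, serine 461 lies in LMRRNS, which matches the motif and is the established AMPK site of PFKFB3. Lysine 472 is eleven residues away, outside that epitope, so its substitution should not alter recognition on a denaturing blot. Any binding to unphosphorylated protein would add equally per unit of Flag. That background would not cancel, but would compress the ratio toward one and could not create a doubling. Another site would have to be both well recognized and strongly increased in the mutants, which is much less likely than a change at the known site.

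The constructs also begin in different compartments, so mild lysis might sample them unequally. Soluble nuclear proteins generally escape substantially into 0.5% NP-40, however, and any preferential recovery of cytoplasmic wild-type protein would make the samples more alike. Once extracted, both proteins face the same lysate and phosphatase inhibitors, so fractional phosphate loss during capture should be similar.

Finally, the mutants differ in sequence as well as location. A direct effect on kinase recognition is possible, but the substitution lies outside the core recognition sequence and within the nuclear localization signal, making relocation the simpler explanation.

A consistent twofold signal would therefore support the conclusion that the cytoplasmically retained mutants are more phosphorylated at serine 461, by roughly twofold per molecule, most plausibly because of their location. Loss of signal with an S461A substitution would confirm the site assignment. The result would not establish the absolute fraction phosphorylated or identify AMPK as the responsible kinase, since other kinases also act at this site.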